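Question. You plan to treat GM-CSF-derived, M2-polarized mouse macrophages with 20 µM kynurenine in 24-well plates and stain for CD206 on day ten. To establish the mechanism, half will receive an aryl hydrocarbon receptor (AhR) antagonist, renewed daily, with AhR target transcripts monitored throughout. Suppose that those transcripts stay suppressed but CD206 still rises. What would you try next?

Model answer. An exhausted antagonist is the obvious worry, but the suppressed transcripts show that it is working.

More telling is the long interval between adding a metabolite and reading its effect. Given days, cells can turn one compound into another with different targets, so blocking the original compound's receptor may achieve little. These macrophages have the enzymes to process kynurenine, and trying further AhR antagonists could waste weeks on the wrong molecule.

The likely mediator is macrophage-made quinolinate. I would therefore run vehicle, kynurenine and quinolinate, both metabolites at 20 µM, with and without the kynurenine 3-monooxygenase inhibitor UPF648. I would stain on days six and ten, and confirm by mass spectrometry that the inhibitor lowers quinolinate production. Kynurenine should lose its effect, while quinolinate should act earlier and bypass the block. Only then would I test the proposed route, in which NMDA receptor activation causes loss of Foxo1 and frees PPARγ to raise CD206.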